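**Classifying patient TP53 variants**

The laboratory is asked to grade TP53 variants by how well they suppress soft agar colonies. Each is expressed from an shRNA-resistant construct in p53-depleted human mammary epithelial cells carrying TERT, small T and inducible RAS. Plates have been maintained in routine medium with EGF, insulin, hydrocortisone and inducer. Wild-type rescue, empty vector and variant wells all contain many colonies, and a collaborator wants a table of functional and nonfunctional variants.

Even wild-type rescue wells grow freely, so functional variants could look defective. Continuous supplements can mask p53's restraint.

1. Wash the cells to reduce carryover.
2. Replate with inducer, omitting EGF, insulin and hydrocortisone from both agar layers and overlay for three days, to lower background.
3. Resume complete feeds with inducer so colonies can grow, and count around week three.
4. Grade variants only once wild-type colonies are sparse and empty-vector colonies plentiful, because this timing comes from one system.
5. Report the deprivation, since grades may partly reflect stress tolerance.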